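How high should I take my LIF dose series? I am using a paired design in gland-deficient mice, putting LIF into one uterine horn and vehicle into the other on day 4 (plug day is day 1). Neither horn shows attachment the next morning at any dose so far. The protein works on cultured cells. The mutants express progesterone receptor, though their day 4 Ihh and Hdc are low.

Raising the day 4 dose assumes that the uterus is ready, but weak progesterone signaling can leave it unprimed until later. Vary the day first. Compare Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5 with day 4 controls, and treat when they agree best. If that is day 5, dose then and score both horns on day 6, including vehicle-only animals. Later rescue has been shown only with systemic LIF in one line, so verify that your markers recover. Otherwise, waiting is unlikely to work.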